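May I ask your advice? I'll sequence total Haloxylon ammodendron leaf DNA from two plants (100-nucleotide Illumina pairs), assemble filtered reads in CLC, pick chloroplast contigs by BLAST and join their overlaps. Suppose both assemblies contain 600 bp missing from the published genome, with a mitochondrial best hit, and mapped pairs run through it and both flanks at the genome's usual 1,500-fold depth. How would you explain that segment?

A mitochondrial best hit first makes me wonder about a false join, since total leaf DNA contains mitochondrial reads too. But what would that look like? Leaf cells usually carry many more plastid than mitochondrial genomes, often by roughly tenfold or more, so a stray mitochondrial piece should show as a deep trough in coverage. Pairs from the abundant plastid molecules would also skip it, linking one flank directly to the other. Your segment holds the usual 1,500-fold depth, and pairs tie it to chloroplast sequence on both sides, in two plants. That rules out a misjoin for practical purposes, and a nuclear copy would be far too scarce to supply those reads.

Its absence from the published genome could reflect variation between accessions or an omission in that assembly, which your reads can't distinguish. Your own plants are clear, though. The 600 bp is a real part of their chloroplast genome, and I would describe it as an insertion most likely acquired by transfer from the mitochondrion.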